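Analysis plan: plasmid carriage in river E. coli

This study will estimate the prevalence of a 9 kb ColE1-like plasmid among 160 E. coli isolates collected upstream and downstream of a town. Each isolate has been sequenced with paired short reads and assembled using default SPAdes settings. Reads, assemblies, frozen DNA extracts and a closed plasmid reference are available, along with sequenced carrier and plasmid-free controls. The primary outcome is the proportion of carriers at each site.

Screening. Assemblies will be searched for the reference, and all negatives will remain provisional. Standard assembly can remove a plasmid completely even when the reads support it. The final graph will not serve as confirmation, because it shares the processing that produced the contigs.

Deciding test. Trimmed reads from every provisional negative will be mapped jointly to the reference and the isolate's assembly. Breadth is defined as covered plasmid bases over plasmid length. Relative depth is median plasmid depth over median chromosomal depth. The controls will fix both thresholds. Near-complete breadth at carrier-like depth will establish carriage, while coverage restricted to mobile elements will not.

Follow-up. Provisional negatives will also be reassembled with plasmidSPAdes, whose failure will not count as absence. Equivocal isolates will undergo PCR on the frozen extract.

Reporting. Adequately sequenced isolates without plasmid-specific coverage will be listed as "not detected in the reads", which leaves laboratory loss possible. Assembly may drop a few percent of plasmids, but evidence is limited and this plasmid could differ greatly. We will therefore present each site's prevalence before and after mapping.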